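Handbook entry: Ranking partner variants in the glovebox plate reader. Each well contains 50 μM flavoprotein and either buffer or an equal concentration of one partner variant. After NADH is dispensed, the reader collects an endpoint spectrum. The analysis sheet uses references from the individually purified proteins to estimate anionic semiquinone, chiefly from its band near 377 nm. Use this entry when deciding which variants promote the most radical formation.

A semiquinone can absorb less light when its protein is bound to another. A well containing more radical can therefore read lower, and the sheet cannot correct for this.

1. Titrate flavoprotein anaerobically with dithionite to its maximum at 377 nm, so that the radical exists before binding occurs.
2. Add each variant at assay concentration, with no more reductant. Subtract the separate proteins' spectra, correcting for dilution and liquid depth. A deficit without partner reduction points to altered absorptivity.
3. Check these mixtures by electron paramagnetic resonance (EPR), because real radical loss also lowers absorbance.
4. Freeze matched reaction endpoints with each candidate and with buffer. Record EPR under identical, nonsaturating conditions, so that double integrals are proportional to concentration.
5. Calibrate against known spin standards and subtract resting protein signals. Rank variants on these yields, since optical changes do not affect them.

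Evidence for this masking comes from one protein pair, so check its size and direction for each variant. Keep using the sheet wherever mixed and summed spectra agree for all relevant redox states.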